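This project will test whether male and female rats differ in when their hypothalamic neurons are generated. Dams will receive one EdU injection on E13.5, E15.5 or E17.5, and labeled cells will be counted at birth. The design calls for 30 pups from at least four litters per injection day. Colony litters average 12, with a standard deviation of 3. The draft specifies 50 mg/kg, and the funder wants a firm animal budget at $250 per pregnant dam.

Reduce the dose to 25 mg/kg and budget $3,000 for twelve dams. The cost depends on live pups per treated mother, and a single EdU exposure above approximately 25 mg/kg can push that figure below the colony mean. Exposures of 10 to 25 mg/kg largely preserve it while giving clear neuronal labeling.

For each injection day, we will use the lowest n satisfying 12n − 1.645 × 3 × √n ≥ 30. Four dams meet this criterion, supplying at least 38 pups with roughly 95% assurance. The draft dose cannot support a firm budget without a pilot. For illustration, keeping the same margin after losing a quarter of the pups would cost about a third more. The E17.5 group cannot be assumed exempt.

Because the dose threshold is uncertain, purchases will be phased. An interim review will compare live births with colony records, including failed litters as zero. Low yield with strong signal will trigger a reduction toward 10 mg/kg before further spending. The final sex comparison will account for litter, and normal litter sizes will not be taken as proof that labeled neurons are unharmed.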